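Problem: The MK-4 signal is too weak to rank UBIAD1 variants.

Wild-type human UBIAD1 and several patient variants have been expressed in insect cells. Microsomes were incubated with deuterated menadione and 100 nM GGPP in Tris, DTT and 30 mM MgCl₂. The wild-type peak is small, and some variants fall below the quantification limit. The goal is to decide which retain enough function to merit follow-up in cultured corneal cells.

Likely cause: Suspect the MgCl₂ first. Although related enzymes generally need magnesium, microsomal UBIAD1 makes the most MK-4 from GGPP when none is added. It is the shorter donors, GPP and FPP, that benefit from up to 30 mM. Suppressing the GGPP reaction can make a partly active variant appear dead.

Remedy:

1. Prepare 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no added divalent metal. Keep the DTT, because activity is undetectable without it.
2. Combine 5 µg wild-type microsomal protein, 100 nM deuterated menadione and 100 nM GGPP per 1 mL reaction.
3. Set up tubes at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and make a matching FPP series. This is the decisive test, and the zero is essential.
4. Include mock-infected microsomes and DTT-free tubes, which should both give little product.
5. Incubate for three hours at 37 °C. Quench with ethanol, add internal standard, extract into hexane and quantify by LC-MS/MS.
6. Calculate the fractional MK-4 loss as 1 − (rate with added Mg²⁺ / rate without). Falling MK-4 alongside rising MK-3 argues against damaged enzyme.
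7. Choose magnesium separately for each donor, adding it only if it raises the rate. Check pH as well, expecting an optimum near 8.5–9.0.
8. Reassay every variant beside wild type, allowing for expression differences. Do not rescale the old values, since variants may respond differently. If you compare donors, use both a shared buffer and their individual optima, and report the magnesium.
9. For follow-up kinetics, bracket the apparent Km values of about 30 nM for menadione and 175 nM for GGPP. The latter is extrapolated, so extend well above it.

Cautions: Results are mixed across laboratories, and purified, desalted enzyme can be stimulated by magnesium and prefer neutral pH. Repeat both checks for new preparations or much higher donor concentrations. Microsomes also carry residual magnesium, so claiming metal independence requires chelation and add-back.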